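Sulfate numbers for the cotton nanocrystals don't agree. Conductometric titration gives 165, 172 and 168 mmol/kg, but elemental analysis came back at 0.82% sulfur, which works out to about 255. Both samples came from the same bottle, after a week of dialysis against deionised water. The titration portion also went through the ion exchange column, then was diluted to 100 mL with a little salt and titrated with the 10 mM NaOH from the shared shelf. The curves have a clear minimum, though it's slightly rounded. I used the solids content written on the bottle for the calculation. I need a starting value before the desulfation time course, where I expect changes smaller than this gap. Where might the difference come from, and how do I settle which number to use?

The gap is probably partly real: titration measures accessible acid groups, while elemental analysis counts all sulfur. Only your titration portion saw the column, so residual sulfate or dilution on the column could also contribute.

First, dry and weigh triplicate aliquots of the eluate. Using the bottle's solids content ignores dilution and losses, and a one-third drop would explain everything. Next, standardise the NaOH against potassium hydrogen phthalate. Carbonate could explain the rounding, although weakened base would inflate your result. Fit the straight branches for the endpoint, and repeat with fresh acid-form resin to check for incomplete exchange.

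If the gap persists, send that same eluate for sulfur analysis. For the time course, use the corrected titration value, treating every sample identically and measuring solids after the column each time.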